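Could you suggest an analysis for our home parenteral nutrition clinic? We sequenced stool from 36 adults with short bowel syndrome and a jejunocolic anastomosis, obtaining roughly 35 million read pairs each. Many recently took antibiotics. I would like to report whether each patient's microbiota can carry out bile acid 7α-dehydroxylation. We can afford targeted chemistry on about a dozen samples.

Make baiE the deciding gene, and search for it with references from a wide range of producers. In patients like yours, baiA, baiB, baiCD, baiF and baiH may all turn up despite a near absence of secondary bile acids, probably through homologs in other organisms. A baiCD screen or a pathway completeness score could therefore pass almost the whole clinic.

1. Prepare the database. Cover the eight Bai proteins using uncultured Oscillospiraceae (CAG:103 and UBA11811), Clostridium scindens, Eubacterium sp. c-25 and Dorea sp. AM58-8, plus homologs to act as decoys. Without this breadth, negatives mean little.

2. Run the search. Begin with 80% identity over 30 residues, and ask for two independent fragments per gene. If you suspect missed carriers, add references. Simply dropping the threshold can pick up baiE relatives that sit outside complete operons.

3. View the uncombined results. Any gene that remains frequent where the rest of the operon is missing should have no vote.

4. Assign the reports. Write "positive" for baiE with baiG or baiI, after checking for the five common genes. Write "negative" when baiE, baiG and baiI are all undetected, regardless of other counts. Write "uncertain" otherwise and read the alignments. Producers can lack baiG or baiI, so go by baiE if the clinic needs two categories.

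5. State the sensitivity. Multiply read pairs by carrier abundance and gene length, then divide by genome length. For a 500 bp gene in a 3.5 Mb genome, your depth gives about five fragments at 0.1% abundance and fewer than one at 0.01%.

6. Spend the chemistry budget across all three categories, favoring samples with unsupported baiE. The rule is provisional, and this is your test of it. Look for substantial deoxycholic and lithocholic acids in positives. Unconjugated primary bile acids demonstrate only bile salt hydrolase activity.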